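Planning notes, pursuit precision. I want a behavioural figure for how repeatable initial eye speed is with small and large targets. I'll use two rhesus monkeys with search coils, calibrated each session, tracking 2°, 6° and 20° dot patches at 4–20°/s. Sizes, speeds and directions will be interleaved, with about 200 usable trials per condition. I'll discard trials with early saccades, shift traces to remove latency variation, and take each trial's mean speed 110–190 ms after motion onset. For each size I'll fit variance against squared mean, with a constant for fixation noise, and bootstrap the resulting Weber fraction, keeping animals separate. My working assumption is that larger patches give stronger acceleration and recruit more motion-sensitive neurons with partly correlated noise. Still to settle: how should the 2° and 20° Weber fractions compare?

The Weber fraction measures standard deviation relative to mean speed, after removing fixation noise. Stronger acceleration that scales signal and noise together leaves it unchanged. Pooling more neurons lowers it by averaging away independent noise, although correlated noise remains.

Could averaging over 80 ms of acceleration create a size effect? That would need substantially different trace shapes or residual timing errors between sizes. Latency is aligned, the window covers the same largely open-loop phase, and a steeper ramp scales out of the ratio, so any contribution should be small.

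I expect a lower Weber fraction at 20° than at 2° in each monkey, with correlations keeping the improvement far below the tenfold suggested by independent pooling over 100 times the area.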